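Dear Student,

The gentamicin protection assay is meant to measure bacterial survival inside macrophages. An antibiotic kills everything outside, and you count what remains within. A strain that often escapes alive dies in the antibiotic, and so looks as though the macrophages destroyed it.

Yeast researchers track new histones, the proteins that package DNA, by a chemical tag. At a repaired DNA break the tag can stay flat while histones arrive, probably because enzymes promptly erase it. Both readouts depend on a removal that nobody set out to measure.

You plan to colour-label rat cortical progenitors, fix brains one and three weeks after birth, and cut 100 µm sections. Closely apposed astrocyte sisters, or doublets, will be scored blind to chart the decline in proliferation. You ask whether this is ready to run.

Not quite, since your count also has an exit: sisters move apart. Rapid removal makes those other readouts too low, whereas slowing removal would make yours too high, suggesting that division continues after it has ended.

In mouse cortex, about 20% of labelled astrocytes sit in doublets on postnatal days 4, 7 and 21, though division almost stops. Later sisters apparently stall together, making doublets unreliable signs of recent division. In rats this is only a suspicion, so give the DNA-synthesis label EdU 24 hours before each fixation. If doublets hold steady while EdU labelling falls, rats share the problem. Either way, chart proliferation from EdU.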